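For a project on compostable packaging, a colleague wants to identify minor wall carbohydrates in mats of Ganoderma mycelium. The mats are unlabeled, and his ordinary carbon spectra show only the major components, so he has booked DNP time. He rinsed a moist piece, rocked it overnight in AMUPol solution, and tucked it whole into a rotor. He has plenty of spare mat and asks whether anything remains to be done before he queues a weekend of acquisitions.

He should remake the sample, this time grinding the mat in the radical solution. A piece of mycelium can be wet through and still show no wall enhancement, even after prolonged rocking. The probable explanation is that AMUPol needs mechanical help to approach the compact, partly hydrophobic polysaccharides. Acquisition time varies as the inverse square of sensitivity, so forfeiting a gain of about 30 costs a factor of about 900 in time. A weekend cannot make that up.

I recommend the following procedure.

1. Dissolve AMUPol freshly at 10 mM in d8-glycerol/D2O/H2O, mixed 60:30:10 by volume.
2. Place roughly 5 mg of washed, moist mat in a small mortar with 50 µL of the solution.
3. Grind thoroughly for 10–15 minutes by the clock. This is the decisive step, and a quick knead will not replace it.
4. Transfer about 3 mg of the wet paste to a 3.2 mm sapphire rotor and bring it to about 100 K.
5. Collect matched carbon cross-polarization spectra with and without microwaves, and take ε = I(on)/I(off) for the anomeric carbons at 99–105 ppm. Unlabeled material will need extra scans to give a measurable off signal.
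6. Follow those peaks over a series of polarization delays to find the buildup time.

An ε around 30 with a buildup of 3–5 seconds would indicate well-distributed radical. Poor wall enhancement, particularly with sluggish buildup or strongly enhanced glycerol, calls for more grinding. If even the glycerol fails to respond, he should check the radical and the microwaves.

Support for this recipe is narrow, and a tough Ganoderma mat may behave differently, so both the duration and the target are starting values. He can look for structural changes by comparing ordinary spectra of ground and unground mat. The weekend queue should wait until the wall peaks pass the enhancement test.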